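A microbiologist who sees a clean ring around a meropenem disk after overnight incubation naturally assumes that nothing there survived the antibiotic. Yet with bacteria making OXA-48-like enzymes, a ring that is empty at 20 hours can hold colonies at 40. The reading time suits fast growers. Any test that stops on the schedule of its quick cases risks counting slow ones as failures.

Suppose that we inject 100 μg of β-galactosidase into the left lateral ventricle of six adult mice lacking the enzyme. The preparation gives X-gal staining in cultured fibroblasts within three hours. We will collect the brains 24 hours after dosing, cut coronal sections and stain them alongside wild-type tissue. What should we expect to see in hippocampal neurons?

A day seems generous only because a faster system sets our expectations, and an unfinished process can look just like a failed one. The fibroblasts correspond to the fast growers and the neurons to the late colonies, although the delay here may reflect slow transport through tissue, which is untested. Expect blue mainly around vessels, with little or none in neurons, inviting the false conclusion that delivery failed.

On the limited evidence available, hippocampal neurons become positive between 24 and 48 hours after this dose, so revise the plan.

1. Collect the main group at 48 hours, the earliest time known to work.
2. Put any second group at 72 to 96 hours as a precaution against slower arrival.
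3. Score neuronal layers, including CA3, separately from vessels, using wild type for the pattern and untreated knockouts for background.
4. If only vessels stain, collect later before changing the dose or concluding that uptake failed.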